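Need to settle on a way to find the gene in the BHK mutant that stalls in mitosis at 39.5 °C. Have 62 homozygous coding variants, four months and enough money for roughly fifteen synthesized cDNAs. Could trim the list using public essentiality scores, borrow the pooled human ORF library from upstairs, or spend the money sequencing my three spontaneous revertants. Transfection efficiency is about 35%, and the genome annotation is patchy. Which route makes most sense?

I'd spend the money on cDNAs, but trim the list by mitotic function. Many such mutants carry a heat-labile essential protein, but yours could have lost a gene needed only at high temperature, which essentiality scores from 37 °C would discard. How often that happens is unclear, so I'd cover both. A mitotic arrest is a strong clue, so fifteen constructs should go a long way among 62 variants.

1. In the first two weeks, I'll stain DNA, tubulin and actin after a day at each temperature to see which stage fails. I'll also assign human orthologues, using BLAST where the annotation is poor, and check DepMap. Genes matching the defect go first: essential genes with missense changes at conserved, buried residues, and genes with nonsense, frameshift, splice-site or damaging missense changes regardless of essentiality. Splicing and ubiquitin pathway genes stay in, since they can also stall mitosis. Anything present in the parent goes out.
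2. Next I'll order the top eight, drawn from both groups, as human cDNAs, which usually work in hamster cells and avoid doubtful gene models. It's worth asking upstairs for individual clones first.
3. During month two, I'll transfect at the permissive temperature, shift to 39.5 °C after 48 hours and stain colonies at two weeks. For this selection, 35% transfection is plenty. Empty vector will give the reversion background, and a drug-selected plate at the permissive temperature will expose toxic constructs.
4. That leaves month three for the other seven if needed, and month four for confirmation. The wild-type cDNA should rescue clearly better than the mutant version, ideally at modest expression, since an overexpressed temperature-sensitive protein can also rescue. If the allele looks null, I'll blot for the protein and knock out the gene in the parent, both at the permissive temperature, then test for heat sensitivity and rescue.

The pooled library is my fallback, and becomes first choice if the ranking shows no convincing candidates. It doesn't depend on hamster annotation, but large mitotic genes are often missing and revertants can swamp true rescue. I'll check its contents and measure reversion now, then start it if the first eight fail. If it's lentiviral, I'd aim for a multiplicity of about 0.3 and a few hundred transduced cells per ORF, then compare enriched ORFs with my variants.

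Sequencing the revertants comes last, because three could be siblings or carry suppressors elsewhere. I'll save their DNA for cheap Sanger sequencing of the rescuing gene, where a back mutation or second-site change would be strong independent evidence.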